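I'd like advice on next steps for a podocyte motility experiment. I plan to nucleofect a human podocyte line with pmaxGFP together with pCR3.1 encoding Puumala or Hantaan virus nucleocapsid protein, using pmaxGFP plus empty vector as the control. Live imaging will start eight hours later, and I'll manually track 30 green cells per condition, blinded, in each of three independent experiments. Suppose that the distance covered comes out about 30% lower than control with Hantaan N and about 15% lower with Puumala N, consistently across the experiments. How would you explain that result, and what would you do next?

Nucleofection delivers many plasmid copies into each successfully transfected cell, so two plasmids mixed beforehand usually enter together. GFP is therefore a good marker for cells that also received the N construct, and expression can be under way within several hours. Your control shares the pulse, the GFP and the vector backbone.

A few green cells may still lack N. They would move like controls and pull the mean towards no effect, so they cannot create the slowing. If 80–90% coexpress, for example, an observed 30% reduction corresponds to roughly 33–38% in expressing cells. That leaves the interpretation unchanged.

I would conclude that N expression is sufficient to reduce podocyte motility, without viral replication or other viral proteins, and that the Hantaan construct has the stronger effect. Blinded tracking and consistency across three experiments support this. A plausible mechanism is interference with actin organisation or adhesion turnover, although distance alone cannot identify it.

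Next, I would measure N per cell over the imaging period, using a shared tag or antibodies calibrated for each protein, and run a plasmid titration. This will tell you whether Hantaan N is more potent or simply more abundant, and whether slowing increases with dose. Record viability alongside it, and analyse the tracks for speed, pauses and persistence, using the three experiments as your replicates.

Then stain F-actin and paxillin or vinculin together with N, looking for altered stress fibres, lamellipodia and focal adhesions. If these change, follow with live adhesion imaging and RhoA, Rac1 and Cdc42 activity measurements. A gap-closure assay would show whether the defect extends to collective migration, and adhesion and monolayer permeability assays would begin to connect it to the podocyte's role in the filtration barrier.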